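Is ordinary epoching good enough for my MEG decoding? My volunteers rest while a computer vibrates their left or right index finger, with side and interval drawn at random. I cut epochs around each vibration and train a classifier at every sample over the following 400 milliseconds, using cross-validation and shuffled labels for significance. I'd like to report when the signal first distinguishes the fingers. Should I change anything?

Your approach is fine. Alignment becomes misleading when you look back from an action whose timing the participant chose. That drops occasions when the same brain state led to nothing, letting slow fluctuations pass for advance prediction.

Your computer chooses both time and finger, and you decode the response afterward, so brain state has no say in which epochs exist. Keep the stimulus-locked analysis and permutation test. As usual, correct for testing many time points and avoid filters that smear responses backward, then report the first reliable decoding time.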